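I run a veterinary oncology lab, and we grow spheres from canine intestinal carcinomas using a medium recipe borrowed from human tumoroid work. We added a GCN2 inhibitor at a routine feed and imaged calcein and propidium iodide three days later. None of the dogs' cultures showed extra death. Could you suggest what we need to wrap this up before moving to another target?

Keep the target open for one more experiment. Borrowed human recipes often carry Y-27632, which can suppress the core death caused by GCN2 inhibition in human colon spheres. That evidence is narrow and not uniform between laboratories, so you must test for interference in dogs.

If yours contains it, wash it away once spheres have compacted, around day three. Split each culture into inhibitor and vehicle groups, then restore Y-27632 to half of each. Check that unsupplemented controls stay healthy and similarly sized and packed. Keep full nutrients, since the spheres generate internal shortages themselves.

Image 72 hours later. For centre and edge separately, calculate propidium iodide integrated density − (object area × mean background). An increase over matched vehicle only without Y-27632 means the supplement concealed a response. Follow up with cleaved caspase-3.

Because the response seems to depend on intact TP53, sequence it and include a responsive wild-type control. In unresponsive cultures, confirm that the compound stops starvation from inducing canine ATF4. Survival without glutamine cannot settle resistance, as both killing and protection are reported under glutamine restriction.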